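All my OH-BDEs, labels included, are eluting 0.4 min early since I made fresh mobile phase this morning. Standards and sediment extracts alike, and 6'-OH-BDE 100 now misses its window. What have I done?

Most likely the new mobile phase is slightly stronger than the old one. Since the labels and clean standards moved too, the sediment matrix isn't responsible. If either bottle is premixed, an extra percent or two of organic can do this, as can topping up to volume instead of measuring the solvents separately. The old batch may also have lost organic through evaporation. Check that you didn't pick up acetonitrile in place of methanol, although that usually causes a larger shift.

The next suspect is pH. OH-BDEs are weak acids, so omitting acid or using a different buffer can leave them more ionized and less retained. That tends to shift congeners by different amounts, so a uniform 0.4 min favors solvent strength. Incomplete priming or equilibration is the other possibility, especially if the times are still drifting.

First confirm that the lines are in the right bottles, purge them, run 10 to 20 column volumes at starting conditions and inject a standard twice. If retention returns, carry on. If it is stable but early, remake both bottles carefully, measuring any pH before adding organic. Any leftover old mobile phase gives you the most direct test. If neither restores retention, compare the pressure trace with yesterday's and check the column temperature, loaded gradient and pump proportioning.

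If the preparation proves correct and the shift is stable, you can recenter the windows on a fresh standard, provided the isomers remain resolved and your calibration check passes. Widen the windows for that injection so that you can assign every peak confidently.

For today's samples, it matters which window 6'-OH-BDE 100 missed. A processing window only needs updating and reprocessing, but a peak clipped by the scheduled MRM window means reinjecting.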